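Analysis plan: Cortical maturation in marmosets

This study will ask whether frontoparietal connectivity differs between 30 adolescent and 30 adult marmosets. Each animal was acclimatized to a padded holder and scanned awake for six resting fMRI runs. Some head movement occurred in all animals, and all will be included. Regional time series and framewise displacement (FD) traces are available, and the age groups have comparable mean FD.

Because equal averages can conceal age differences in how animals move, we will quantify each trace's magnitude, skewness, log maximum, wavelet frequency balance and Hurst index. Features will be averaged within animals, standardized and reduced to principal components. The leading five will be compared between ages and entered as covariates.

That count is borrowed from limited human evidence, so we will increase it until the features no longer predict residual connectivity in partial least squares permutation tests. Age effects will be reported under this adjustment and under mean FD alone.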